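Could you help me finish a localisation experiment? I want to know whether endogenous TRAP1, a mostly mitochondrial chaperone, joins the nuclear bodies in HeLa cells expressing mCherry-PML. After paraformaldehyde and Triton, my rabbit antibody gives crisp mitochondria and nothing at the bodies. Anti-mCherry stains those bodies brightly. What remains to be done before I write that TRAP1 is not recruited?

Writing "not recruited" now could turn a false negative into a finding. An antibody can work in mitochondria yet miss its target within puncta. Anti-mCherry tests penetration, so it would pass even if the TRAP1 epitopes were masked.

Build a GFP-TRAP1 fusion that keeps those epitopes but lacks the mitochondrial presequence, and check that it reaches the nucleus. Express it with and without mCherry-PML. Stain these cells beside your experimental ones, using your rabbit antibody, the same protocol and a far-red secondary. Include dim cells, and expose separately for endogenous protein.

Confirm that diffuse fusion stains, then find bodies by GFP. In green and far-red, subtract background and divide body intensity by neighbouring nucleoplasmic intensity.

If both channels show matching enrichment, you can report "no detectable enrichment" of endogenous TRAP1. If only GFP does, recruitment is undetermined, so repeat with another fixation or antibody. If GFP never enters the bodies, your stain remains unvalidated. Evidence for this failure is sparse, and these coverslips are how you check your own case.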